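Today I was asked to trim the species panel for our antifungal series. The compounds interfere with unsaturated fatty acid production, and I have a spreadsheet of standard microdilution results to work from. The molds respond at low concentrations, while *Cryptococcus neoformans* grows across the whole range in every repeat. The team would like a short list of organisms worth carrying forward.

My first impulse is to cross it off, but what do those repeats establish? Standard plates sit in air, so I only know that the compounds fail there. Inside a host, this yeast meets around 5% CO2 and adjusts its membranes. Our series acts on membrane lipids, so I could be discarding real activity.

I need twin plates for each compound, one in air and one in 5% CO2. They will share an inoculum, buffered RPMI free of serum and Tween 80, and breathable covers. Both get 72 hours at 35°C, which means finding a CO2 incubator that I can turn down.

Once I know that the pH held and the untreated cells grew, I can read the lowest fully inhibitory concentrations and take the ratio of air to CO2. I want at least fourfold, repeatedly. Off-scale air readings will make those ratios minimum estimates.

The precedent is slim, so I cannot let one analogue speak for the rest. Mold-like potency in CO2 keeps the species, and failure in both conditions demotes it. For now, I am marking it "undecided."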